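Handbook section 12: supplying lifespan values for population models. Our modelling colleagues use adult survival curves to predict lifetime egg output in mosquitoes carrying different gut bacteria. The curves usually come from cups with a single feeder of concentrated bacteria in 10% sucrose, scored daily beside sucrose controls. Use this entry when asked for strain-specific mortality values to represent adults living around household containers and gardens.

1. Do not export single-feeder curves alone. They include deaths related to lacking clean water, which sucrose controls cannot reveal. Mild strains may lose over a week of host life this way and harsh strains only days, distorting predicted differences in egg output.
2. Repeat the assay with a separate sterile water feeder for every treatment, refreshed daily. This better represents adults that can find water. Renew all sugar feeders together, and give exposed cups no clean sugar, which would let them bypass the bacteria.
3. Keep same-cohort cups without water for every treatment. Evidence on the effect's size is too sparse for a borrowed correction.
4. Plate about six guts per group from spare cups at 24 to 48 hours, because water may reduce intake. Look for at least four positives in exposed groups and none in controls. Recount later to detect clearance.
5. Calculate median survival with water minus that without, and test the strain-by-water interaction, accounting for cup and cohort. This shows whether strains were affected unequally.
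6. Supply the watered curves as the main input, with the others labelled as a separate scenario. Pooling would describe neither condition.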